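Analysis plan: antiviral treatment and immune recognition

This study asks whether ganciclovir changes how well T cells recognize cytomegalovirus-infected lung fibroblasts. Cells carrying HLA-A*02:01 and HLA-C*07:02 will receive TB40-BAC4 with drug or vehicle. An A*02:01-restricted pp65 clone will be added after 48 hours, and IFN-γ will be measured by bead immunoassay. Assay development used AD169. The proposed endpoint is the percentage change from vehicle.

IFN-γ readings arise when enough peptide reaches surface HLA despite viral interference. AD169's heavy pp65 load probably achieves this before evasion begins. With TB40-BAC4, US11 appears able to suppress the smaller supply without US2, US3 or US6, even in IFN-γ-pretreated cells. Vehicle wells may therefore read at background, making percentage change meaningless.

We will first assay vehicle supernatants undiluted and compute (infected − uninfected) / (peptide-loaded − uninfected). Controls will include AD169 targets from the same line and an HLA-C*07:02-restricted IE-1 clone on the TB40-BAC4 targets. A near-zero value with positive controls will be classed as poor epitope presentation. If both clones respond only to peptide, IE-1 staining will check infection.

Drug effects will be reported as differences in normalized response. Background in both arms will be declared uninformative.

Laboratories report mixed results, and continuous co-culture with engineered T cells can yield pp65 responses. A pilot using one stock will therefore vary timing, multiplicity and effectors individually before the drug comparison starts.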